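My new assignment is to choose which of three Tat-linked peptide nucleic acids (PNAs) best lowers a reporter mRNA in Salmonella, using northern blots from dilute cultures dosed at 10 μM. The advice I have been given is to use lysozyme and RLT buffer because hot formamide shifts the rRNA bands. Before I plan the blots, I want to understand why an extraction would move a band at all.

The effect itself is clear. Salmonella treated this way gives shifted 23S and 16S bands with hot formamide, even after a column, and normal bands with lysozyme and RLT. One possible cause is conjugate staying attached to the rRNA, since a bound molecule can change mobility without changing length.

Scrambled conjugate produces the shift too, so I cannot take it as a sign of successful silencing. Water and free Tat do not produce it, so a practice prep on those samples would falsely reassure me.

Why does the other extraction avoid it? Whether the credit goes to gentle lysis or to the guanidinium in RLT is unsettled. The full procedure works either way and gives RNA fit for northerns, so I will keep both.

I will stabilize with RNAprotect, pellet, digest for 5 minutes in pH 8.0 TE with 0.5 mg/ml lysozyme, add 3.5 volumes of RLT and ethanol to 60%, and finish on miRNeasy columns. Then I will view the rRNA for all three candidates beside the controls, and pick the winner from blots of that RNA.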